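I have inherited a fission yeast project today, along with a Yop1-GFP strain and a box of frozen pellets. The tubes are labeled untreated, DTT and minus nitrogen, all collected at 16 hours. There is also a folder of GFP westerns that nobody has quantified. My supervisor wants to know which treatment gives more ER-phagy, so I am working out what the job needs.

Ordinarily I would compare free GFP over total GFP, but DTT can stall the vacuolar digestion that produces the free band. That could put my treatments in the wrong order.

I need something I can count without any digestion. I will grow fsc1Δ cells, whose autophagosomes cannot fuse efficiently with vacuoles, repeat the three conditions for 16 hours, and book electron microscopy. My score will be autophagosomes containing a membrane ring per cell, from over 50 cells each. I will rank on that alongside imaging of vacuolar delivery in the reporter strain.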